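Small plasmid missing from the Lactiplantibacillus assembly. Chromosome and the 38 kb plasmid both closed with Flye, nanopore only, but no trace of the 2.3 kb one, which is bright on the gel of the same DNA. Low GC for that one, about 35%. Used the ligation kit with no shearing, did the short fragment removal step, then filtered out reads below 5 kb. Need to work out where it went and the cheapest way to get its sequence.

The plasmid was almost certainly excluded by the workflow, and 35% GC isn't a problem. Uncut circles have no ends for adapter ligation, short fragment removal depletes any broken copies, and the 5 kb filter discards the remaining full-length reads.

1. Check the unfiltered reads first, since that's free. Keep those that don't map to the chromosome or the 38 kb plasmid, and look for a length peak near 2.3 kb. A few dozen reads can give a good consensus. Flye often misses or duplicates plasmids this small, so polish one full-length read with the others using Racon and then Medaka.
2. If there are too few, cut the band from a gel of the original DNA, from before size selection, and send it to a whole-plasmid nanopore service, usually about £15 to £25. Check their minimum concentration and pool bands if necessary. For more material, miniprep a fresh culture after treating it with 10 to 20 mg/ml lysozyme for 30 minutes at 37°C.
3. If another run is coming up, use rapid barcoding on the original DNA instead, because the transposase opens circles. Skip size selection and filter at 1 kb.

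Check that the final sequence is a single copy rather than a tandem repeat. It may differ from 2.3 kb if you sized the uncut plasmid against a linear ladder.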